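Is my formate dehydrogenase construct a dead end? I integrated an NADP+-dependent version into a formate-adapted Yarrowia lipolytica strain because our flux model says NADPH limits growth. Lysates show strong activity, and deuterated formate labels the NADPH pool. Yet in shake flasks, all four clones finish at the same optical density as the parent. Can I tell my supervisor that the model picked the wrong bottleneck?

The usual reading is that an active enzyme with no growth gain rules out NADPH limitation, but growth reflects benefit minus cost. Formate inhibits respiratory complex IV and generates reactive oxygen species (ROS), and extra NADPH may add enough ROS to cancel the gain. Your model, lysates and labeling cannot show that damage.

Grow the parent and at least three clones with and without 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock. Match the acetone in controls. Include carbon-free flasks and passage repeatedly, since reserves can support about two doublings.

From final biomass, calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a confidence interval on the log scale. A hidden benefit requires both I above one and treated clones that beat the treated parent. If you get both, confirm with a different form of protection, then keep the construct and add cytosolic superoxide dismutase or glutathione reductase.

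The evidence comes from one yeast lineage, and other labs' results are mixed, so measure ROS yourself. If it stays high under treatment, the test is inconclusive.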